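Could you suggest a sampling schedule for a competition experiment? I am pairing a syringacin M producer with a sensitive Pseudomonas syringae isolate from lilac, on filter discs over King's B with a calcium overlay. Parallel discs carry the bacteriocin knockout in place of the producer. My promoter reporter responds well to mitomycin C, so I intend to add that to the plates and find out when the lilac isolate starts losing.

Change the treatment first. Your reporter shows transcription, but the bacteriocin probably remains trapped in the producers, so induced discs may never show suppression.

Omit the drug and let the mixtures establish for 16 hours at 28°C. Lift the discs off the agar and dry them for four hours in a chamber containing saturated MgCl₂, which frees the protein. Return them unrinsed to fresh plates and sample 48 hours after spotting, because the effect needs regrowth. Score log10(lilac isolate CFU with knockout / lilac isolate CFU with producer), expecting positive values only on dried discs.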